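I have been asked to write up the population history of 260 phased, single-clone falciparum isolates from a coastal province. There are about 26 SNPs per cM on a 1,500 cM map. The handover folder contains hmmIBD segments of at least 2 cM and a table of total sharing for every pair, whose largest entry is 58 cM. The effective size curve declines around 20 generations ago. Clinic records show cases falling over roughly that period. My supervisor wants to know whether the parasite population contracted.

The timing makes me pause. IBDNe can produce a dip near generation 20 when the sample includes immediate relatives, whose segments trace to an ancestor less than 1.5 generations back. Accurate calling does not prevent it. Deleting those segments shrinks the dip considerably in simulations, but is difficult in field samples, where ages are unknown.

Do I have such pairs? The largest total divided by the map length is 58/1,500, or about 4%. Siblings often share a quarter to a half, which would be 375 to 750 cM here, and clones share nearly everything. The table covers every pair, so that cause is absent. I can do the ordinary analysis.

1. I will keep the hmmIBD calls. The caller suits phased haploid genomes at this density, where others tend to miss short segments.

2. I will leave the minimum at 2 cM. Moving to 4 cM would cost precision or bias the older estimates downward, and it would not exclude relatives' long segments in any case.

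3. I will retain all 260 isolates. Sibling-level thresholds would remove nothing, and pruning hard enough to remove anything would discard real evidence of shared ancestry and could inflate recent size.

4. I will plot the IBDNe estimates with their bootstrap intervals and judge the decline against that uncertainty, without interpreting each wiggle.

5. I will compare the broad trend with the clinic records, allowing for uncertainty in generation time.

Labs have had mixed results with these curves, and the benchmarks are limited. Anyone reusing this pipeline should check that it recovers a smooth simulated history at their own sample size, recombination rate and marker density.

If the intervals support the decline, I will report a contraction consistent with the independent fall in cases, with approximate timing. One sentence giving the 4% maximum will explain why I did no pruning.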